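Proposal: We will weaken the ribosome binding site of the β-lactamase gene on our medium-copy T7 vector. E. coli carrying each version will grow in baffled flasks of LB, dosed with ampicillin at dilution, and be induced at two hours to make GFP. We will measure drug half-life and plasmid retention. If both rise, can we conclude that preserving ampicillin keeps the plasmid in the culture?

Review: Your single edit changes two things, and you propose to follow only one of them. Whenever an intervention has two routes to an outcome, the measured route tends to get the credit. It will move in step with the outcome even if it contributes nothing, because both follow from the same intervention.

Here, making less β-lactamase spares the drug, but also spares the cell some work. Even with a weakened marker, ampicillin may be inhibitory for only about three hours, so most of your production will go unselected. You would overstate the drug's contribution, and send readers off to optimise the wrong thing.

Please don't credit longer selection without an antibiotic-free control. In induced T7 cultures of this kind, the retention gain is essentially the same with no ampicillin. Grow both constructs with and without the drug, each with and without inducer. Sample at induction, every few hours and overnight, dividing colonies on selective agar by colonies on plain agar. Then compare the gain, new minus original, between the two media. If it shrinks without ampicillin, selection has a role. If it holds, report it as independent of selection and probably due to reduced burden, with the longer half-life as a separate finding.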